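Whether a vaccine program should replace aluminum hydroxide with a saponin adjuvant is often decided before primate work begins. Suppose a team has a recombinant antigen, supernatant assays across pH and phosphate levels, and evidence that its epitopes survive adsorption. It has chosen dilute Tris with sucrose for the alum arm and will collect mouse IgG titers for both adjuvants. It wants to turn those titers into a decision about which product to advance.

Put near-physiological salt in the alum arm, starting with 5 mM Tris, 2% sucrose and 140 mM NaCl at pH 8, and choose its final formulation by animal responses. The reasons follow from how each measurement arises.

The decision rests on a ratio, R = saponin titer / tested alum titer. This can be rewritten as R = (saponin titer / well-formulated alum titer) × (well-formulated alum titer / tested alum titer). Only the first factor justifies switching. Any handicap in the reference multiplies the apparent advantage.

A supernatant assay cannot show that the second factor equals one. It reports the bound fraction, 1 − free protein / total protein, which approaches its ceiling whenever antigen sticks well. Preparations at that ceiling can still differ in potency, and salt is one variable that can separate them. Ions screen particle charge and encourage aggregation, although this explanation for better responses is unproven.

First, therefore, calculate I = ½Σcz² from each ion's concentration c and charge z, allowing for dilution by the gel. At pH 8, 10 mM Tris yields about 5 mM and sucrose yields zero. Adding 140 mM NaCl contributes a further 140 mM.

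Second, prepare the salted formulation, with PBS as another candidate. Because salt can alter binding and phosphate competes for the surface, reassess adsorption, solubility and epitopes. Binding of 70–80% is acceptable, whereas very poor binding needs attention.

Third, because handling also affects particles, standardize mixing and holding, and verify reproducible size or settling.

Fourth, measure potency directly at fixed aluminum, using three antigen doses across a hundredfold range and antigen-only controls. Choose by antibody response, ideally including function. Evidence for salt covers just one antigen and mouse strain, so add a low-salt arm to estimate the second factor yourself.

Finally, calculate R against the chosen reference after every immunization, since boosting can change it, and base advancement on those values.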